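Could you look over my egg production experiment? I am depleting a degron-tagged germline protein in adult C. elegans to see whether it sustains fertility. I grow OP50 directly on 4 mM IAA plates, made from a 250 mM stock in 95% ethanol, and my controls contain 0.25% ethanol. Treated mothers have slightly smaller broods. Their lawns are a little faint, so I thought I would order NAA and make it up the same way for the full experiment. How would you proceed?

The usual move is to blame IAA's indole ring and buy NAA, but that is unlikely to bring your lawn back. At 4 mM, bacteria do worse with either acid in ethanol than with the potassium salt, K-NAA, in water. Poorly fed mothers lay fewer eggs, which could mimic your phenotype.

First, count a few broods on both K-NAA and IAA, using tagged and untagged mothers. The two compounds can produce different outcomes, and you cannot predict which will reveal more, so an effect this slight needs both. Try 1 mM, moving to 4 mM only if germline depletion is insufficient. With 250 mM stocks, those doses take 4 and 16 mL per liter.

Pair K-NAA with plain plates. Pair IAA with ethanol at 95% × dose ÷ 250 mM, which is 0.38% or 1.52%. Your present controls have about a sixth of what they need.

Finally, look at equally seeded lawns before picking mothers, including K-NAA with matched ethanol. Support for the lawn effect is slim, and its cause could be solvent, acid form or both. If food remains uneven, give every plate the same amount of concentrated bacteria.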